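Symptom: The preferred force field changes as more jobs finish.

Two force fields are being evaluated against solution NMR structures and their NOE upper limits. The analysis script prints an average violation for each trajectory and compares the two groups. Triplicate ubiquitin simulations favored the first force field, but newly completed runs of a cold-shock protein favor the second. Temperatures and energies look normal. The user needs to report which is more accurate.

Cause: Each NOE cross-peak collects signal from an enormous number of moving molecules, with short distances weighted heavily. One trajectory covers only some of their conformations, so its violations tend to be overstated. Proteins also differ from one another, sometimes by more than force fields do, and replicate error bars cannot show this. Reversals are therefore unsurprising.

Remedy:

1. Enlarge the test set to dozens of diverse monomers without ligands. Run at least triplicates under identical conditions, using identical analysis windows. Flag references refined with either candidate.

2. Combine replicates before scoring. Within each run, calculate r = ⟨distance^−p⟩^(−1/p). Across equal-length runs, calculate R = [mean(r^−p)]^(−1/p). Set p to 3 for windows no longer than about the tumbling time, or 6 for far longer ones. Test both when in doubt.

3. Confirm that pseudoatom corrections are applied just once. Average max(0, R − upper limit) over every restraint. Retain the script's individual scores for detecting instability.

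4. Sort violations by size. If one residue dominates, examine its assignments, including whether ring protons should be ambiguous. Make warranted corrections for both candidates and report corrected and uncorrected values.

5. Add deviations from experiment in J-couplings, secondary structure, backbone and native hydrogen bonds, radius of gyration, polar and nonpolar surface area, and size-normalized RMSD. Leave structural metrics unpooled.

6. Model each metric with a fixed force-field effect and random effects for protein and nested replicate, dropping replicate for pooled scores. Apply a power transformation where residuals are not Gaussian. Compare maximum-likelihood fits with and without force field by likelihood ratio, and control the false discovery rate in pairwise comparisons.

7. Exclude each protein and each replicate in turn. One partly unfolding molecule can produce a false winner.

Expected outcome: Related force fields may differ by only hundredths of an ångström in mean violation. That expectation rests on short, unconverged runs of folded proteins, so estimate your own effect sizes. If metrics disagree, report the trade-off without naming a winner.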